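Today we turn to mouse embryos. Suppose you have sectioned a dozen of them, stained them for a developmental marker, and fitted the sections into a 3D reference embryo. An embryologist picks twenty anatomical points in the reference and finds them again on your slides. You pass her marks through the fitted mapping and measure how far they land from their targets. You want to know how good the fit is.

Ask yourselves what a perfect fit would score. It would still miss by however much she missed, and her error can be several times that of a good algorithm. Asking her to try again won't settle it, because she may pick the same wrong section every time.

So we build an embryo for which we know the answer. Slice the reference digitally at your usual tilt and spacing. Shift, rotate and warp the slices realistically, change their contrast, and keep the transforms. The algorithm registers this stack with its usual settings. She marks it unregistered and blind, finding the sections herself.

Now take three distances in 3D. Send her mark through the true mapping and measure to the landmark: that is her error. Send the true point through both mappings and measure the gap: that is the algorithm's. Send her mark through the estimated mapping and measure to the landmark: that is the combined error.

Report all three, remembering that tidy simulated tissue flatters the algorithm. If your real distances resemble her error, you have probably reached the limit of what she can resolve. If they are much larger, inspect the overlays.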